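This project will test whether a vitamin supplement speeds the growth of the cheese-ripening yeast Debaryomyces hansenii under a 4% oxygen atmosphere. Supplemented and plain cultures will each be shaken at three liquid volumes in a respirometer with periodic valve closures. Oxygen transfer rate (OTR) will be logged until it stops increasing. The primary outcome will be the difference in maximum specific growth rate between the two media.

We will first plot ln(OTR) against time and check whether linearity ends before OTR levels off. In Methylococcus capsulatus on oxygen-poor gas it ends hours earlier, so fits extending to the plateau underestimate growth rate. Whether this yeast behaves likewise is unknown. Plateaus will count as transfer-limited if larger volumes settle lower, near their predicted oxygen ceilings. Sharp corners will need no allowance. In both media, growth rate will be the slope of the first linear rise alone, with any rounded approach to the plateau excluded.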